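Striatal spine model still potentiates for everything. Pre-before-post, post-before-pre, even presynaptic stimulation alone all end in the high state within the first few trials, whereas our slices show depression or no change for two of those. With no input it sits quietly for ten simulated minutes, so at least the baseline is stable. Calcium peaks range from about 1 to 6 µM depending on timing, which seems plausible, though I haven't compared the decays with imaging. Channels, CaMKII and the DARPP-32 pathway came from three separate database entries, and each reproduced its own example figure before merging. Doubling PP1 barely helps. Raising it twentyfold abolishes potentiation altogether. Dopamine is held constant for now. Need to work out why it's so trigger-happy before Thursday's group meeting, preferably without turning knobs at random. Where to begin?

Begin with calcium decay and calmodulin bookkeeping. My best bet is that CaMKII sees far more calcium/calmodulin than it was tuned for. Check for lost pumps or buffers, duplicated calmodulin and mismatched units. Dye-free spine calcium clears in roughly 15 ms, though NMDA influx lasts longer.

Then replay your three calcium traces into the original CaMKII model. If it discriminates, the merge is at fault, so check shared species and free PP1, which DARPP-32 could be mopping up even after doubling. Clamping free PP1 at its original value tests that.

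If everything still potentiates, check whether fully loaded calmodulin comes from an equilibrium (Hill or Adair) equation. That may greatly overestimate autophosphorylation, because brief, limited calcium rarely fills both lobes. Test by replaying with kinetics for each lobe, letting partly loaded calmodulin bind kinase. Next, shorten the tails to match imaging, allowing for dye buffering. Failing that, refit the switch threshold to two protocols and predict the third.

For Thursday, plot calcium, loaded calmodulin, free PP1 and phosphorylated CaMKII to show where the protocols stop differing.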